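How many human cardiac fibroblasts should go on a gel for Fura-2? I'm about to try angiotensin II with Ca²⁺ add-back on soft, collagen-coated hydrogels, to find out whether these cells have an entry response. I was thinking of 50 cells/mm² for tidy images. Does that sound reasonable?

An add-back trace reports entry in cells as you grew them, and in some cardiac fibroblast cultures sparse growth leaves none to measure. That isn't established for human cells on gels, so compare densities before trusting a flat trace.

Split one batch between identical gels at 50 and above 300 cells/mm². For the latter, first try 10,000 cells in a 10 µL drop under 6 mm wide, adding medium after 1–2 hours in a humidified incubator. Image both on the same day. If both show entry, pick by the α-smooth muscle actin phenotype you want. If only the crowded cells do, or you can't compare, seed densely.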